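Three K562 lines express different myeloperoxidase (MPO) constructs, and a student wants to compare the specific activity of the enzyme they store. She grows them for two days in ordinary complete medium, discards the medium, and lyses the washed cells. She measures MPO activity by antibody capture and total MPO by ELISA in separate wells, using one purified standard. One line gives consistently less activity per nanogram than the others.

**Question 1. When can culture medium make such a ratio misleading?**

It does so when the measured MPO has been secreted. Hydrogen peroxide in the medium inactivates that enzyme to an extent that varies between lines, while the ELISA goes on detecting it. Comparing its intrinsic activity requires catalase during culture, followed by antibody capture and washing before the assay.

**Question 2. Does this student need to regrow her cells with catalase?**

She does not. Her enzyme comes from washed cells, so it has not been sitting in the medium. Adding catalase to the medium does not raise intracellular specific activity, and her existing lysates suit her question.

**Question 3. How should she analyze and interpret her readings?**

She should confirm that they fall within both standard curves, calculate 100 × active MPO / total MPO, and compare independent cultures as usual. A reproducibly lower percentage means that the MPO stored by that line is less active per unit of antigen. She can report it as lower intracellular specific activity.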